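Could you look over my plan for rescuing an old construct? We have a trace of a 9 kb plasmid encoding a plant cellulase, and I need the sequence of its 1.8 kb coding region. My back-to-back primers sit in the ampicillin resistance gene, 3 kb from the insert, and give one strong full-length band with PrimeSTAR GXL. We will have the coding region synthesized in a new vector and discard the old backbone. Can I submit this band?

Outward-facing PCR is the standard route, and its flaw is that the primers overwrite roughly 50 template bases. When every base of a circle matters, you can use GXL with an inward pair spanning about 130 bp, which also yields a full-circle product containing internal copies of both sites. Your primers, however, lie in backbone that you are throwing away. The whole coding region is copied from the template, so a redesign would gain you nothing. Purify the band you have, submit it and take the cellulase sequence from the assembly.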